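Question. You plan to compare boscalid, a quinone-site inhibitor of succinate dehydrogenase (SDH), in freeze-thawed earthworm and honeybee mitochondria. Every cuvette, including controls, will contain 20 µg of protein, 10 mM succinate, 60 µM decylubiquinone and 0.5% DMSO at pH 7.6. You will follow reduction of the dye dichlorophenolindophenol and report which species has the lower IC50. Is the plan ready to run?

Model answer. DMSO slows respiratory enzymes, but its concentration is the same throughout, so the controls account for it. More troubling is that a detection reagent binds where the test compound must act. When two molecules need one limited set of sites, supplying more of either displaces the other. This is probably why cells engineered to make extra cystine transporter import less than its abundance predicts: it must share the partner that brings it to the surface with other transporters.

Here decylubiquinone displaces boscalid, raising its IC50. The size of the shift is uncertain and depends on each enzyme's Km for quinone, so it could create or conceal a species difference.

The plan should change to succinate:cytochrome c reductase, which runs on the membrane's own quinone with none added. Match the preparations by uninhibited SDH activity, since equal protein does not ensure equal enzyme. With cyanide and rotenone present, preincubate with succinate and then boscalid. Start with 50 µM oxidized cytochrome c, read at 550 nm, and subtract the rate remaining in 10 mM malonate. Because this route includes complex III, repeat the titration in each species with 20 mM glycerol-3-phosphate, which bypasses SDH. Attribute the inhibition to SDH if that IC50 is much higher.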